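Can a treatment work without its active ingredient? Nanodisks, small lipid-protein carriers, can boost the growth of cultured mouse blood progenitors with no cargo aboard. Why is unknown, but anyone comparing loaded disks with buffer will overrate the cargo.

An added gene cluster can likewise raise antibiotic output in Streptomyces without raising copy number. The gain can persist when the original cluster is deleted, possibly because the new position suits expression. In both examples, the telling control retains the treatment while removing its presumed reason for working.

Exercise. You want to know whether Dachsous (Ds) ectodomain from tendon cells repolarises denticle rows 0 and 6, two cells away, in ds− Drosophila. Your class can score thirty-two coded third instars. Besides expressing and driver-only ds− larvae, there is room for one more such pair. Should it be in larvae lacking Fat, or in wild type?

Solution. The core comparison is between a transgene and no transgene, which pools the specific action with anything else that expression does. Ds binding to Fat is our presumed active ingredient, like the cargo or the second copy. Wild-type larvae could confirm that the construct works, but would leave incidental changes in rows 0 and 6 looking like propagation, doubling the apparent range.

Choose the ft− pair. These animals cannot form Ds–Ft bridges, yet their distant rows still shift weakly when Ds is driven, an effect that remains unexplained. Use the same construct and eight larvae per genotype. Subtract each background's driver-only score from its expressing score, because the two mutants have different starting patterns. Credit row 0 or 6 only with the shift toward the source that exceeds the ft− control's, and check that it tracks the response of its neighbour, row 1 or 5.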